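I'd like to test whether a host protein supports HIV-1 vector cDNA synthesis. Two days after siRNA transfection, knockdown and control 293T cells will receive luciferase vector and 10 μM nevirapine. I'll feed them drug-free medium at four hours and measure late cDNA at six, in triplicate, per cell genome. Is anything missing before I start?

The comparison needs your controls to be working at full speed soon after a block is lifted. Cells don't always recover that readily, and two groups that are both still suppressed can look alike whatever else distinguishes them. With only two hours after nevirapine, both of yours could sit near background, and you might dismiss a protein that matters.

Removing the drug doesn't guarantee a restart. On the limited evidence available, four hours at 10 μM leaves cDNA level or creeping upward for the next few hours, particularly late products. Nobody knows why.

Before fixing a harvest time, follow untreated, pulsed and continuously treated cultures under each siRNA, changing all media together. Assay early and late cDNA hourly from washout and again next day, scaled to one untreated reference. If pulsed controls climb more slowly than untreated ones initially do, drop the pulse and compare ordinary transductions.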